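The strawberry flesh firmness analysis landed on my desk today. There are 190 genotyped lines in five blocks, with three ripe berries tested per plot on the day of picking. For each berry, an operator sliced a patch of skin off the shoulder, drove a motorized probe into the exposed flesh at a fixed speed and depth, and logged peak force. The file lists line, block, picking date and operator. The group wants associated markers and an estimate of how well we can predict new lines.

The main job is to turn these forces into adjusted line means and use them as the flesh phenotype. I would hesitate if they came from non-destructive compression of whole berries. Such readings can lose genetic signal, perhaps by mixing skin, flesh, size and turgor, and I would then want separate nine-point hand scores for skin and flesh as primary traits. Here the skin was removed and the probe entered the flesh itself. Destructive penetrometers can detect firmness loci, and this one measured the tissue the group asked about. The ordinary analysis can go ahead.

1. I will check units, labels, missing plots and implausible forces against the bench records.

2. I will fit force = line + picking date + operator + error, treating line as fixed and date and operator as random. Berries from one plot are subsamples, so I will account for that grouping.

3. Likelihood ratio tests will tell me whether date, operator and block belong in the model. Date may absorb much of the block effect. I will then extract the adjusted means and weight them by replication.

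4. Refitting with line random, on a plot basis, gives me H² = Vg/(Vg + Ve/r). Here Vg is the variance among lines, Ve is the residual variance and r is the number of replicate plots, five where none are missing.

5. I will run the association scan on the adjusted means, allowing for relatedness, population structure and multiple testing.

6. For prediction, I will train on a random 80% of lines and correlate predictions with the means of the remaining 20%, averaging over about 100 splits.

If many loci contribute, I will recommend genomic prediction over selection on single markers. My report will call the trait flesh penetration force and make no claims about skin strength. I have no reason to request new phenotyping.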